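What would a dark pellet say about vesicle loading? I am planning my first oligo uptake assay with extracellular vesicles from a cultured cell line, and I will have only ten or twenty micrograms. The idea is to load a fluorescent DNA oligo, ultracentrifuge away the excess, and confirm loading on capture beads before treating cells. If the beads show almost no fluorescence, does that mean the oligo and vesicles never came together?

Not necessarily, since you would be looking only after the spin. In HepG2 preps that small, loaded by sonication or freeze-thaw, one ultracentrifugation removes almost the entire vesicle-associated oligo signal. To see whether your vesicles do likewise, compare bead signals before and after spinning, with oligo alone as a control.

You can measure uptake without that cleanup. Unless you have confirmed that your signal survives it, treat cells with everything in the loading tube, treat control cells with free oligo at the same final concentration, and count only the extra fluorescence as the vesicles' contribution.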